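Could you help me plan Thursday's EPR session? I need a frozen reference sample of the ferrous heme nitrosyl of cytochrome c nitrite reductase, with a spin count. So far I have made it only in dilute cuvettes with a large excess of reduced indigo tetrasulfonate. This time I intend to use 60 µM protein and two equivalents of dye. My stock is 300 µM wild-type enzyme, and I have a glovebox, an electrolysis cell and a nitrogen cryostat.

Moving to concentrated protein with little reductant causes trouble when the nitrosyl forms slowly and loses NO, as it can in active-site variants. Those samples need an NO donor and a long incubation. Yours is the wild type, which makes a stable nitrosyl within seconds, so you can just mix and freeze.

1. Bring the EPR tubes into the glovebox the day before. Deoxygenate the enzyme, some 50 mM HEPES at pH 7, and a 20 mM nitrite stock made in that buffer.
2. Reduce a 1 mM solution of indigo tetrasulfonate electrochemically, and keep it sealed until you need it.
3. Combine 60 µL of enzyme, 30 µL of nitrite stock and 174 µL of buffer. Add 36 µL of reduced dye and mix gently. You now have 300 µL containing 60 µM enzyme, 2 mM nitrite and 120 µM dye.
4. Transfer the solution to a tube and cap it. The minute or two this takes is enough for the reaction. Freeze it anaerobically, lowering it slowly into liquid nitrogen so that the tube does not crack.
5. Freeze an enzyme-free blank and a Cu-EDTA standard of known concentration in matched tubes, filled to the same height.
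6. Record the spectra near 100 K, where the other hemes relax too quickly to contribute. For both sample and standard, choose a microwave power at which the amplitude still grows with the square root of power.
7. Subtract the baselines, integrate each spectrum twice, and correct for any differences in settings. The spin concentration is approximately the standard's concentration multiplied by the ratio of the sample's double integral to the standard's.
8. Divide by 60 µM to obtain the occupancy, making sure that your protein concentration is expressed per active site. Report that value with the spectrum, and store the tube in liquid nitrogen.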